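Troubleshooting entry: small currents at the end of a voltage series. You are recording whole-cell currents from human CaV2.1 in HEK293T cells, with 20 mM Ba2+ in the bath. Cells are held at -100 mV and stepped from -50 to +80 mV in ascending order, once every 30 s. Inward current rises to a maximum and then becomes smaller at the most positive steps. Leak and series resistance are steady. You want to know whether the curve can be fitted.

Fit the curve as recorded. Inward current normally falls at positive voltages because the channels are already fully activated while the driving force keeps decreasing.

Late steps can be misleading when a channel's Ba2+ current shrinks with each successive pulse. That uncommon behavior occurs in Trichoplax CaV2, even with 60 s rests at -100 mV, and is stopped by a 50 ms prepulse to -200 mV immediately before each test step. Your channel is human CaV2.1, whose currents are unaffected by that prepulse in either Ba2+ or Ca2+. Adding it would stress the seal for no benefit.

Subtract leak, measure the peak in each sweep, and plot it against voltage. Estimate the apparent reversal potential, Vrev, by extrapolating the linear part of the positive limb. Calculate conductance as G = I/(V - Vrev), leaving out points close to reversal. Then fit G = Gmax/(1 + exp((Vhalf - V)/k)) to obtain the activation midpoint, Vhalf, and slope factor, k. Your recording protocol needs no change.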